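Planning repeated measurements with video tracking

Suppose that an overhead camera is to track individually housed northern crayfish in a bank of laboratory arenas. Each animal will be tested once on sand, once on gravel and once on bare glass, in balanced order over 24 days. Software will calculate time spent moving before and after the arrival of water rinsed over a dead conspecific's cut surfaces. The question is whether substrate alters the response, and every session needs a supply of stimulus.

Convention calls for a new donor on every recording day, because freezing is assumed to ruin alarm cue. In a long design, this can cost animals unnecessarily. Northern crayfish cut-site rinse kept at −20°C for about a month continues to suppress movement, and does so about as well at one donor per 10 L as undiluted. Dilution has a limit, however, as the response vanishes near one donor per 100 L.

To make a stock, collect 100 mL of rinse from each of three or more euthanized donors, including males and females. Filter, combine and freeze it at once in single-day volumes. Dilute each thawed volume to one donor per 1–10 L, and deliver 20 mL per 10 L of arena water within 3.5 hours.

Success varies among laboratories, so begin by tracking animals given water, fresh rinse or rinse stored for the full 24 days. Use the working dilution for both rinses and score each animal against its own baseline. Adopt the frozen stock if it performs like fresh rinse and better than water.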